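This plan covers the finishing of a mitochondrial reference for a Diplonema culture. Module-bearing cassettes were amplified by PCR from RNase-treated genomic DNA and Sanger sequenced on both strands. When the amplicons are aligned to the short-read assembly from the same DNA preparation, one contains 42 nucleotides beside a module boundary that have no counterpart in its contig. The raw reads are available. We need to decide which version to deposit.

The discrepancy will be handled as an ordinary assembly question. Unmatched sequence near a diplonemid module end calls for special care when cDNA is compared with the genome, because clustered A-to-I and C-to-U editing can cut the alignment short. Here the amplicon and the assembly both derive from genomic DNA. RNA editing cannot contribute to their differences, so standard alignment scoring is appropriate.

We will first inspect both chromatograms for clean peaks across the stretch and confirm that the amplicon has been paired with the right contig, using unique cassette sequence because chromosomes share their constant regions. Next, we will map the raw reads to both versions and count reads spanning the boundaries that distinguish them.

If the reads support only the longer version, we will correct the contig. If they support only the shorter one, we will repeat the PCR to check for an amplification artefact. If both have sound support, we will deposit both as variants and state the read evidence for each.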